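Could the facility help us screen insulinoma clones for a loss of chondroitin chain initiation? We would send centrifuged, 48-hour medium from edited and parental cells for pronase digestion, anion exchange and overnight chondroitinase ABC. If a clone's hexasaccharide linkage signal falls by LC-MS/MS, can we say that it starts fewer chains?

That comparison relies on an enzyme working equally well in separate, partly purified extracts. Impurities that survive extraction can slow a reaction and imitate a shortage of target. DNA extracts from cat faeces do this when they carry PCR inhibitors, making infected animals test negative.

Here anion exchange retains nucleic acids, which inhibit chondroitinase and can leave octasaccharides as the main remnant. A clone that merely sheds more DNA could therefore appear to start fewer chains.

Please request nuclease treatment for every sample, including the parent. After desalting, we would apply benzonase for two hours at 37 °C in magnesium-containing buffer, heat-inactivate and ultrafilter before adding the lyase. We would then compare clones using hexasaccharides together with remnants up to four disaccharides longer, at 379.1115 Da per step.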